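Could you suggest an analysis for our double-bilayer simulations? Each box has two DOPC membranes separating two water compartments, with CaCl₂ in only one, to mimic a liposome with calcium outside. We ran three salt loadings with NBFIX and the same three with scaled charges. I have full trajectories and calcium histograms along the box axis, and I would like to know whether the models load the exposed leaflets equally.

The customary move is to overlay those histograms, but they pool coordinated calcium with hydrated calcium at the same height. Because NBFIX discourages the final step into contact, it can bind much less to DOPC while leaving the histogram nearly unchanged. I would proceed as follows.

1. Take the phosphate and ester carbonyl oxygens of the two leaflets facing the salt.
2. Tally, frame by frame, the distinct ions within 0.325 nm of any of them, allowing for periodicity. Check that distance against each model's first calcium–oxygen radial distribution minimum.
3. Divide the average tally by the number of lipids in those two leaflets, since the others never meet calcium.
4. Multiply the calcium-to-water ratio in the middle of the salty compartment by 55.5 M to obtain bulk concentration.
5. Draw ions per lipid against that concentration for each model, after confirming that ions come and go many times.

The gap between those curves answers your question. Should you introduce phosphatidylserine, tally its carboxylate contacts too, and be prepared for the gap to close or reverse.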